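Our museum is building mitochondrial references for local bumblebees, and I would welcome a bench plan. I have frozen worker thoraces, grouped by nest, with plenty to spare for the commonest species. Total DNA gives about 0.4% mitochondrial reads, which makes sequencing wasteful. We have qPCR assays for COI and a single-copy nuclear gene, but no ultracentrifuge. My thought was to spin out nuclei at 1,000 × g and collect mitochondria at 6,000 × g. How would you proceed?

I would use your second spin to remove contamination and add a third to collect mitochondria. In moth thorax, so much nuclear DNA gets past 1,000 × g that the 6,000 × g pellet is no better than untreated tissue. The useful material remains above it. Bees may behave similarly, but the evidence comes from a single moth species, so establish the force yourself.

1. Dounce three thoraces from one nest in 1 mL of ice-cold buffer containing 0.32 M sucrose, 1 mM EDTA and 10 mM Tris-HCl, pH 7.8. Hold back an aliquot as your baseline.
2. Remove cuticle and debris at 1,000 × g. This and every later spin should last 10 minutes at 4 °C.
3. Divide the supernatant among four tubes, and spin one each at 2,000, 4,000, 6,000 and 8,000 × g. Too little force leaves nuclear material suspended, while too much takes mitochondria down with it.
4. **Carry each supernatant into a fresh tube and spin it at 13,000 × g.** These last pellets are your sequencing candidates. Retain the intermediate pellets to see where the nuclear DNA went.
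5. Extract all eight pellets and the baseline aliquot, and run both qPCR assays. For each, calculate ΔCt = Ct(nuclear) − Ct(COI), then enrichment E = 2^(ΔCt of pellet − ΔCt of baseline).
6. Select the force whose last pellet has the greatest E while still meeting your library kit's input requirement.
7. Predict the mitochondrial read share as Ep/(1 − p + Ep), with p = 0.004. If E were 50, for example, that would be about 17%.
8. Verify the prediction with a small sequencing run, because reads may show less improvement than qPCR suggests. Even a good preparation will probably contain mostly other DNA.

Process the remaining nests at the chosen force, and recheck it whenever you change species.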